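Finishing a preparation does not necessarily finish its chemistry. After the plant pigment emodin has been given several sulfonic acid groups, the crude product loses all but one on standing in solvent, probably through the action of leftover acid and water. A chemist wanting that simpler product gains by waiting.

A cell biologist can lose. The protein MITOL sits in mitochondrial membranes, yet some can appear in the soluble fraction once cells are broken, possibly because an extracting enzyme carries on working. In each case, the handling period helps to decide the result.

**Exercise**

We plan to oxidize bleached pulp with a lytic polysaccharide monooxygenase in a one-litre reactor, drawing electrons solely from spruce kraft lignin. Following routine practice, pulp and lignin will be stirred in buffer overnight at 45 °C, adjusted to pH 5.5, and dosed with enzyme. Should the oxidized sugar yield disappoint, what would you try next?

**Solution**

Overnight stirring leaves a chemically active mixture to itself, much like the crude pigment or the broken cells. The enzyme may thus meet altered materials. The examples supply neither a mechanism nor a direction, since waiting helps in one and harms in the other.

The direction to suspect comes from straw lignin, where a warm day with cellulose can reduce the subsequent yield, despite nothing being removed. Why is unknown, and laboratories report mixed outcomes. If spruce lignin behaves similarly, we might abandon it needlessly.

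First, therefore, drop the overnight step. Add dry, unwashed lignin, pulp and enzyme together to buffer already at the working temperature and pH. Keep the loadings, final pH and time with enzyme unchanged, and replicate both schedules with blanks. If the hold is harmful, fresh assembly should give more oxidized sugar. Restore overnight stirring only if it performs about as well or better.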